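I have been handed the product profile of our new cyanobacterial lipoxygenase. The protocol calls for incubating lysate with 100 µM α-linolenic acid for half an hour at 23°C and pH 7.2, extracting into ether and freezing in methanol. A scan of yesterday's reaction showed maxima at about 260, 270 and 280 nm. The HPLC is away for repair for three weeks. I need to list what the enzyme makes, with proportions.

That triplet could mean an epoxytriene. My instinct says it would be gone in seconds, like leukotriene A4, but the 15,16-epoxide apparently can survive this incubation and extraction. Weeks in methanol could turn it into a 1:1 pair of 9-methoxy-16-hydroxy compounds that I would wrongly credit to the enzyme.

So I will change the solvent. After extracting with minimal acid, drying and evaporating unheated, I will store the residue in 1 mL of dry acetonitrile at −80°C under argon, in an amber vial with a PTFE-lined cap. Only a comparison aliquot goes into methanol.

Later I will reduce and esterify with little methanol contact, separate on silica and check the silylated esters by GC/MS, expecting masses of 410 for adducts and 468 for diols. If the pair accumulates only in methanol, I will count it with that aliquot's hydrolysis diols as epoxide formed.

Survival has been inferred for just one enzyme, and acetonitrile storage is unproven. I will therefore run a fresh incubation alongside when the HPLC returns.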